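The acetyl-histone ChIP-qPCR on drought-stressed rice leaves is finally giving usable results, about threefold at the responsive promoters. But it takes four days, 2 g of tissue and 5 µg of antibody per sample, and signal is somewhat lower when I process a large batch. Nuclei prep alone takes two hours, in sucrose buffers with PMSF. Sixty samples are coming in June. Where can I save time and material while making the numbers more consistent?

I'd shorten the nuclei prep and add a deacetylase inhibitor first. PMSF doesn't protect acetylation, so longer waits in large batches could explain the lower signal. Put 10 mM sodium butyrate in every buffer from fixation through the IP, and add a protease inhibitor cocktail, since PMSF decays quickly in water.

For abundant histone marks you can usually drop the sucrose cushion. Grind the frozen tissue very finely, resuspend in your first buffer, filter through Miracloth and spin. Wash once or twice in buffer containing 1% Triton, then lyse and sonicate. That should take about 45 minutes. Restore the cushion only if background rises.

You can probably also get down to 0.5 g of tissue and 1 to 2 µg of antibody. Before June, use one pooled batch to compare 0.25, 0.5 and 1 g with 1 and 2 µg, alongside your present protocol. Recheck that shearing gives 200 to 500 bp, and choose the smallest combination that preserves both enrichment over a silent locus and your threefold response.

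Two days is a realistic schedule. Prepare chromatin and start the overnight IP on the first. On the second, capture on magnetic beads for two hours, wash, reverse crosslinks with proteinase K at 65°C for about four hours, and column purify. Run qPCR that evening or the next morning. Chelex extraction is faster still, but check it against columns before switching.

For the sixty, crosslink and freeze everything at harvest, at the same time of day, then process five batches of twelve with drought and control samples balanced in each. Match chromatin input by DNA amount, because wilted leaves contain more cells per gram. Buy one antibody lot, and include an aliquot of a frozen reference chromatin in every batch to reveal drift. Keep input and total H3 for each sample, since drought can change nucleosome occupancy, but run IgG on only one or two per batch.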